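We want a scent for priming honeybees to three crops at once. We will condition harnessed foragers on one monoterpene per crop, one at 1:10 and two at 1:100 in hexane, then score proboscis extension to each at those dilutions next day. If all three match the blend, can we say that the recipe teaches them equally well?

You would be inferring equal causes from equal all-or-nothing outcomes, which fails when even the smaller cause is plenty. Oyster extract stripped of most of its virus can kill about as many oysters as before, probably because mortality is still saturated.

Your minor odorants may similarly leave much weaker memories that nevertheless trigger extension. A tie would show that each works at that strength, but could lead you to approve a lopsided recipe.

Tests at training concentrations can miss unequal learning, so begin with all three at 1:1000, after confirming in other bees that each can be learnt and told apart there. Expect only the 1:10 ingredient to keep matching the blend, and judge your recipe on those proportions.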